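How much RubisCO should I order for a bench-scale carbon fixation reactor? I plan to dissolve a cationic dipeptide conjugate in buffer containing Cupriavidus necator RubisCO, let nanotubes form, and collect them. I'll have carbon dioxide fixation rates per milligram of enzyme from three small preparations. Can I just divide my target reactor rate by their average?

Build and isolate the nanotubes before adding RubisCO, and size the reactor from that material. Some conjugates of this kind inhibit bacterial RubisCO while fresh and unassembled, although their isolated tubes have little apparent effect. Your planned average could therefore be low and specific to one batch of powder, making the order badly wrong.

Prepare 10–20 mM peptide in 50 mM Bicine-NaOH, 10 mM magnesium chloride, pH 8.0. Sonicate for 15 seconds and leave it for 64–72 hours at room temperature. Spin at 418,000 g for one hour at 4 °C, discard the liquid, and resuspend in fresh buffer. Combine about 0.8 mg/mL tubes with up to 1 mg/mL RubisCO for 16–20 hours at 4 °C, then pellet and resuspend again.

Expect about half to four-fifths of the free enzyme's activity, so provisionally budget up to twice the enzyme you would need in solution. For the final order, divide your target rate by the rate these preparations deliver per milligram of enzyme added, measured under reactor conditions.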